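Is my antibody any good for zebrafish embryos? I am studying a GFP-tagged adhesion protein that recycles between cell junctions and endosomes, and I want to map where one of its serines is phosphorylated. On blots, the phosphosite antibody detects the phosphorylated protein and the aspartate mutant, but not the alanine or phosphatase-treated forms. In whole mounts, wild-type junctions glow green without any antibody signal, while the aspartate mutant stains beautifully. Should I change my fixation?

Keep your fixation for now. GFP shows total protein, and the phosphorylated fraction may exist only briefly, away from the junctions. Your antibody recognizes the aspartate, which phosphatases cannot remove, so that mutant can stain where wild type does not. Use it as your detection control. Then block recycling with a treatment that works for your protein, and score junctions and endosomes separately. Look for new antibody signal on internal GFP that is absent from identically treated alanine and knockout embryos. Interpret any gain cautiously, since treatment could itself induce phosphorylation.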